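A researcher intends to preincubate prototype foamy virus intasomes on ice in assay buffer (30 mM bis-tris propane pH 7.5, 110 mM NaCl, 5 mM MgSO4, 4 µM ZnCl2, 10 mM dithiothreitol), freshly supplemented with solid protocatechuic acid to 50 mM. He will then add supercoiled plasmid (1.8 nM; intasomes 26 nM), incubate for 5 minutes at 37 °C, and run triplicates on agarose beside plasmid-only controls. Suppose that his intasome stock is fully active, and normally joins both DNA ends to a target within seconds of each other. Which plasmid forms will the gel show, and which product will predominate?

The gel will show mostly unreacted supercoiled plasmid, with the usual trace of nicked circles, much like the plasmid-only controls. Little or no integration product should form.

Could protocatechuic acid disturb catalysis itself? Added this way it will, because it overwhelms the buffer. At pH 7.5, 30 mM bis-tris propane can absorb only about 25 mM of additional protons, whereas the solid free acid supplies 50 mM. Roughly half the acid stays protonated, leaving the pH near its pKa, at about 4.5. There the active-site carboxylates bind magnesium poorly, strand transfer is largely shut down, and the complexes may also precipitate during preincubation. Any residual products would say little about the normal timing of the two joining steps.

He should readjust the supplemented buffer to pH 7.5 before adding intasomes, and include a reaction without the additive to check for any direct effect. With normal activity, concerted integration should give predominantly linear product, alongside remaining supercoiled plasmid and a little relaxed circle from half-site joining.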